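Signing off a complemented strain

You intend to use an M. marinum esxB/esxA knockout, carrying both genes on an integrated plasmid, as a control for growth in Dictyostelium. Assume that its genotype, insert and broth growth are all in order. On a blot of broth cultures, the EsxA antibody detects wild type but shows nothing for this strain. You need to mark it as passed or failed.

Hold the verdict until you have infected amoebae. Undetectable EsxA in broth is compatible with nearly wild-type intracellular growth in this kind of strain, although the reason and the frequency are unknown. Failing it now could waste a working control.

Set up the strain, the parental knockout and wild type together, with similar starting loads, and compare their fold increases in independent runs. Enter expression and growth as two results. Pass the strain for Dictyostelium growth assays if it reliably outgrows the knockout and approaches wild type.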